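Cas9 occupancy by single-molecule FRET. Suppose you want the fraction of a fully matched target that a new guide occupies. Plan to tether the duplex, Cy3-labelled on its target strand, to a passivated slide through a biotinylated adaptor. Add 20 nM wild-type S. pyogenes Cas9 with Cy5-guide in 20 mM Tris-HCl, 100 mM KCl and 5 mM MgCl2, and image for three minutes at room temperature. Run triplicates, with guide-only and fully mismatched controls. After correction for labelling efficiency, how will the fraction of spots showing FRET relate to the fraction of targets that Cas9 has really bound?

Magnesium does more here than support binding, because it allows wild-type Cas9 to cut the target. If cutting released the enzyme or the Cy3-bearing fragment, bound targets would lose FRET or vanish from the count. To matter, a substantial share would have to fall apart within three minutes. S. pyogenes Cas9, however, typically holds both cleaved ends for hours under mild conditions. The piece most readily exposed or lost is the PAM-distal non-target strand, whereas Cy3 is on the target strand, which stays held by the guide and the PAM-proximal duplex. Tris, 100 mM KCl and room temperature do nothing to disrupt this complex, so cut targets remain tethered and still report binding.

The excitation light also bleaches the dyes, and a complex with bleached Cy5 looks unbound. This could matter if one field were illuminated for the full three minutes and scored at the end, particularly without the customary oxygen scavenger and Trolox. Occupancy, however, needs only the first second or so of frames from each field, during which bleaching should be small. Direct excitation of Cy5 can confirm that the acceptor is active.

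The surface and adaptor could give false signals by capturing labelled guide or Cas9. FRET requires the dyes to lie within several nanometres, so random adsorption on a passivated slide should contribute very little. Guide annealing to the adaptor or nonspecific binding to the DNA would appear in the guide-only and mismatched controls.

With the dyes positioned within FRET range in the bound complex, the corrected fraction of FRET spots should therefore closely match the fraction of targets that Cas9 has bound. It should be read from the opening frames of fresh fields once binding has levelled off. It includes both intact and already cleaved targets, so it measures occupancy without indicating how much has been cut.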